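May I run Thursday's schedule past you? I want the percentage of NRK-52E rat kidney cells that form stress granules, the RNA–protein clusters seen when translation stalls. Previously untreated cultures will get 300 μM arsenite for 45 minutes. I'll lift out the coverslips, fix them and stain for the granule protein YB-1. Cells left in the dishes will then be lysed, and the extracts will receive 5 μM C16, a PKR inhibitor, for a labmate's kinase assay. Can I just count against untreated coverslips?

Yes, count them as planned. C16 complicates granule experiments when living cells receive it. In NRK-52E, 5 μM suppresses granules without lowering phosphorylation of PKR's substrate eIF2α, and displaces the nuclear proteins HuR and TIA-1 into the cytoplasm. Blaming PKR for such a loss takes phosphorylation measurements, HuR staining and genetic confirmation. Your C16 goes only into extracts, after the coverslips are fixed, so the cells you image meet arsenite once and never meet the inhibitor. Divide granule-positive cells by all cells scored, and report the percentages for arsenite and untreated coverslips.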